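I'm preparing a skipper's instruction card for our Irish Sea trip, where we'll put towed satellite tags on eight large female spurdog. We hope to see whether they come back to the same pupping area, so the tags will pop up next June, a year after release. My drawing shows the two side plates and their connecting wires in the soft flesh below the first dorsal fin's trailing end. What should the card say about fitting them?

Redraw it with the plates further forward. Soft flesh alone can let the wires slowly pull out, so you risk losing tags around December or January, six or seven months in.

The card should say: "Put the front holes over the base of the first dorsal spine. Send the front needle and wire through the firm cartilage there, missing the hard spine and backbone. Send the rear wire through muscle."

Work out the depth together by dissecting a similar-sized dead fish. Field evidence is still modest, so ask for photographs of the wires on any recapture.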